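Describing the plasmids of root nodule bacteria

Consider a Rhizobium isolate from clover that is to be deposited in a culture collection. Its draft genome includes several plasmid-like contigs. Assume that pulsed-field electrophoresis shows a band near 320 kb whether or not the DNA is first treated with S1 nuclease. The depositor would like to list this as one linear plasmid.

Some circles in Rhizobiaceae band without S1, so this pattern cannot establish linearity. Digest plug DNA with an enzyme that cuts the plasmid once, well clear of its supposed ends. One full-length product indicates a circle, and two shorter products indicate a linear molecule.

The number also deserves checking, since in at least one other bacterium a circle released by S1 can join an existing band. Hybridize both lanes and their wells with a probe specific to each candidate. List every replicon detected, including any whose signal leaves the well for that band.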